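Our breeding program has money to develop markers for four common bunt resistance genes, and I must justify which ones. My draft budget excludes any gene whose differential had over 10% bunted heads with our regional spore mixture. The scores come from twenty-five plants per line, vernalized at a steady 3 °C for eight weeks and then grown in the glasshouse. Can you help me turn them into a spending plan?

Bunt scores arise from the host, the fungus and the environment acting together. Weeks of unbroken cold probably help infection and weaken certain resistances, so a regime like yours can produce considerably more failures than a field would. Your filter could therefore deny funding to genes that work on farms.

Spend in stages. Start with any genes that stayed nearly clean, and reserve the remaining money until you have field verdicts.

Dress every differential, plus resistant and susceptible checks, with that same mixture at 0.75 g per 100 g of seed. Plant outside in two autumns at soil temperatures of 5–10 °C, using at least two randomized blocks and about 140 plants per plot. Divide heads showing any bunt by all heads and multiply by 100. Trust passes only if the susceptible check reaches roughly 50%.

Exclude genes that repeatedly top 10% in those plots, and resow doubtful cases outdoors. Genes failing only in the glasshouse remain eligible for use in combinations. Too little is known to predict which these will be, so compare each line directly instead of rescaling your scores.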